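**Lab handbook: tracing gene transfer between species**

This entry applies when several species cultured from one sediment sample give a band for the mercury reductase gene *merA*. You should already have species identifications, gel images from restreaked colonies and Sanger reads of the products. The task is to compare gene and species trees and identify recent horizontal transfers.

1. Establish carriage before building trees. Shared trace DNA can survive five restreaks and give identical sequences, mimicking transfer.
2. Quantify *merA* and a single-copy chromosomal gene by qPCR against quantified standards. Divide target copies by reference copies, because carriers have roughly one or more per genome.
3. Exclude ratios around 0.001 or lower as traces. For intermediate ratios, retest several colonies, since cultures may be mixed.
4. Find the gene in each proposed recipient's genome sequence, at about chromosomal depth or above, because these cutoffs are only guides.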